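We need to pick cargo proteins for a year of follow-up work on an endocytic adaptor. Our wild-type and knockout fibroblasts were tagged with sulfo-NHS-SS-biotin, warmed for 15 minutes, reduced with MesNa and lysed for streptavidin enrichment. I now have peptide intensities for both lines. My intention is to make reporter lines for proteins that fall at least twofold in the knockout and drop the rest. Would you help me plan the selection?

The usual move is to divide knockout by wild-type intensity, but both numbers include surface label that escaped reduction. If that background equals the true wild-type signal, even a complete loss of uptake looks like only a twofold drop. You could discard real cargo.

Run a pilot in each line, staining fixed, permeabilized cells with fluorescent streptavidin for flow cytometry. After removing the unlabeled background, call the unstripped signal T, the never-warmed stripped signal N, and the warmed stripped signal W. Estimate r = N/T and f = (W − N)/T. The false share is r(1 − f) / [f + r(1 − f)], and it will be larger for slow cargo. Confirm r by nonreducing blot against a dilution series of unstripped lysate.

For the new run, include never-warmed dishes of both genotypes. After uptake, chill for 10 minutes and stay at 0–4 °C, using PBS with calcium and magnesium. Give three dark, 10–20 minute rounds of fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Rinse, apply 5 mg/mL iodoacetamide for 10 minutes in the dark, and wash.

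If the pilot shows meaningful carryover, cover it now with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes, while membranes are intact. Follow with five washes to protect the internal biotin at lysis. This step has little independent validation, and labs' experiences are mixed, so check that cold controls fall to unlabeled staining while internal staining persists.

Extract for 20 minutes in reductant-free RIPA, spin at 18,000 × g for 10 minutes, and dilute 1:4 in PBS with protease inhibitors. Bind to streptavidin beads, wash with detergent and high salt, and release with 150 mM MesNa in PBS with 0.1% Triton X-100.

Subtract each genotype's control from every peptide before taking ratios, treating near-background proteins as unresolved. Finally, measure both surface pools, since less protein at the surface can resemble slower uptake. Choose cargo whose corrected uptake falls relative to its surface pool.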